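Can a preparation spoil its own product? Enzymologists routinely add iron to keep certain oxygenases working. If the product contains an oxygen–oxygen bond, the supplement can replace it with an isomer, probably because free iron breaks that bond. The enzyme then gets credit for the wrong molecule.

Likewise, returning copper and zinc to the enzyme SOD1 restores its activity, but can also oxidise its cysteines. This may explain why such preparations resist clumping, a property credited to the bound metals. In each case, a necessary ingredient apparently finds a second target.

**Exercise**

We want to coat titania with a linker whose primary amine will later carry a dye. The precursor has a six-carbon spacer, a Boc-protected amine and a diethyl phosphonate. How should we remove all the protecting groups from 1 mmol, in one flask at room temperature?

**Solution**

Unmasking both ends together exposes each to the other's chemistry. Bromotrimethylsilane (TMSBr), the natural choice, releases ethyl bromide from the esters. Like the surplus metal, this has a second target: the freed amine, which omitting base does not reliably protect. Suspect N-ethylation, leaving fewer primary amines than intended.

Unlike supplementary iron, ethyl bromide cannot be left out, so capture it. Slurry the precursor in dry acetonitrile with 3-mercaptopropyl silica (3–4 mmol thiol) and triethylamine (6 mmol). Add about 5 mmol TMSBr at 0 °C, stir at room temperature until deprotected, then filter, evaporate, hydrolyse in aqueous methanol and desalt. These starting conditions are adapted from piperidines, so check a small trial for N-ethyl product, 28 mass units heavier.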